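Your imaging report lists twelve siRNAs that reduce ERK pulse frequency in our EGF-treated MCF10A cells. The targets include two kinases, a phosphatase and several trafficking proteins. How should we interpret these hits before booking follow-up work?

Treat them as candidates, since off-target effects are common with siRNA and unhealthy or sparse cells also pulse differently. I would work through them in this order.

1. Recheck the existing data. Favour hits that repeat across wells and plates with normal cell number, morphology and reporter expression. Compare with controls at similar density, because MCF10A pulses partly depend on ligand shed by neighbours.
2. Inspect single-cell traces. Fewer detected pulses can mean that ERK is off, that pulses fall below the detection threshold, or that ERK is continuously active. Sustained activity is especially plausible for the phosphatase and trafficking hits, which could impair signal termination or EGFR degradation.
3. Confirm the targets. Require at least two independent siRNAs to reproduce the effect, with knockdown checked by qPCR or blot at 48 to 72 hours. Use rescue or CRISPRi for the strongest.
4. Locate the defect. Run an EGF series from about 0.01 to 20 ng/ml, with a MEK inhibitor to define baseline. If a weak EGF responder still responds normally to phorbol ester, the defect probably lies upstream of RAF. For trafficking hits, measure surface EGFR and labelled EGF uptake.

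Book one validation session now, and hold the mechanistic work for the best three or four survivors. Several confirmed hits in one trafficking step would be your strongest lead.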